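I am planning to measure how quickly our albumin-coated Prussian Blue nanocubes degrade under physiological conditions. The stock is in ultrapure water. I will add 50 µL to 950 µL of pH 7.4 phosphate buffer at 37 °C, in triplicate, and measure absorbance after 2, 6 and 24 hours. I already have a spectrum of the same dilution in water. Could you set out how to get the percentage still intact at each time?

The usual choice is to call the water spectrum 100%, but that counts a reversible color change as destruction. At pH 7.4 the band blue-shifts and weakens by about 20% within seconds, so a sample that is really 90% intact would look only a little over 70% intact.

Add a reading in buffer at time zero:

1. Prewarm the phosphate to 37 °C and use some as the blank.
2. Mix 50 µL of stock into 950 µL and measure within one minute. This defines 100% for that replicate.
3. Use the buffer peak, around 685–690 nm, for every measurement.
4. Follow the first few minutes, and extrapolate to mixing if the signal falls rapidly.
5. At each later time, verify the pH and report 100 × A(t) / A(0), both measured in buffer and blank-corrected.

The size of the drop is known from only one formulation, so compare your own water and fresh buffer spectra to find it. Beyond that check, the water sample serves only as a stability control.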